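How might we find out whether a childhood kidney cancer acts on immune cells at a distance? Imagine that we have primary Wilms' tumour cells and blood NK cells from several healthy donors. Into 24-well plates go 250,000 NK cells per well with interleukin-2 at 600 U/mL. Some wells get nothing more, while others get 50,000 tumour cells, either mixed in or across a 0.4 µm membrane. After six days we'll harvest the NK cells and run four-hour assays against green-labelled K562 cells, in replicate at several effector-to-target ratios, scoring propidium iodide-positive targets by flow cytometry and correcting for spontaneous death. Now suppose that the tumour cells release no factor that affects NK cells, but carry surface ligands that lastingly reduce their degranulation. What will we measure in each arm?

The mixed wells differ from your controls in more than ligand exposure, so the first thing I'd consider is whether their NK cells might simply be dying. Dead effectors counted as live would lower the true effector-to-target ratio and mimic suppression. However, killing curves are usually fairly shallow, so a convincing shift would need something like half the effectors to be lost unnoticed. With 600 U/mL interleukin-2, five NK cells per tumour cell and ligands that act on degranulation, that is unlikely. Setting ratios from viable counts at harvest also corrects for differences in survival or expansion.

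Tumour carryover is the other error that wouldn't cancel, because it affects only the mixed arm. Those cells could inflate your effector count or compete with K562 cells. But they start at only a sixth of the population, tend to stay attached, and may partly be killed while the NK cells expand. Being unlabelled, they won't be scored as targets. Gentle harvesting should leave a small effect, and you can count NK cells as CD45-positive and CD56-positive, since Wilms' cells can carry CD56 too.

Extra cells also consume medium, which could weaken NK cells even across the membrane. At these modest numbers in normally maintained 24-well cultures, I wouldn't expect enough depletion to matter.

You should therefore see strong killing by NK cells cultured alone, rising with the effector-to-target ratio, and essentially the same curve from the membrane arm, because the ligands can't reach those NK cells. The mixed arm should kill less, since the defect is lasting and will persist through the four-hour assay. The gap will be clearest within each donor at ratios below saturation. That pattern would correctly indicate contact-dependent suppression, with no evidence of action at a distance in this system.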